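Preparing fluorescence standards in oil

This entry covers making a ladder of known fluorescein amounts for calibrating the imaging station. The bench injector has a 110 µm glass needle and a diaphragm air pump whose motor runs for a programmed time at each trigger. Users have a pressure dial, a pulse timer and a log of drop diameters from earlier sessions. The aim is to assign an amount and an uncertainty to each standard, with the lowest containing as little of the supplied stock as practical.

No liquid leaves the tip until pressure exceeds the capillary threshold, and this pump must build that pressure anew for every shot. This probably explains why gentle settings need longer pulses and roughly double the smallest repeatable volume.

1. Select maximum pressure and 10 ms, because a strong drive crosses the threshold promptly. Reduce pressure if the liquid jets.
2. Begin without a restrictor, because steady-flow calculations can greatly overstate brief shots.
3. Photograph replicates beside a scale and use V = πd³/6, since settings alone do not give volume.
4. Shorten pulses in 1–2 ms steps until misses appear or scatter climbs, then step back. This defines the lowest standard, perhaps around 25 nL.
5. Lengthen pulses to locate the upper stable limit. Fit volume against duration with an intercept, because ejection starts late.
6. Multiply volume by stock concentration to assign amounts, and estimate their uncertainty from fresh drops.
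7. Repeat for each needle, fluid and pressure, because these starting values have little testing behind them.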